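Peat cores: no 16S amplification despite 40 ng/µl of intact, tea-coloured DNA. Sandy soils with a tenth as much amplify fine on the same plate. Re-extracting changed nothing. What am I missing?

You are almost certainly carrying over humic substances. They give the tea colour, inhibit polymerase and purify along with DNA, so repeating the extraction brings them through again. They also absorb at 260 nm, so recheck that 40 ng/µl with a fluorescent dye on a diluted aliquot if it came from a NanoDrop.

I would work through it in this order:

1. Run the peat DNA at 1:10, 1:100 and 1:1000. Dilution is often the whole cure, and 16S is abundant enough to tolerate it. Alongside, add 1 µl of neat peat extract to a working sandy soil reaction. If that fails, you have confirmed inhibition.

2. Include nonacetylated BSA at about 0.4 µg/µl final to bind the humics. An inhibitor tolerant polymerase or environmental master mix also helps.

3. If you need heavy dilution, clean the DNA with a dedicated inhibitor removal column, such as Zymo OneStep, or a PVPP spin column. Aim for a colourless eluate. Ethanol precipitation alone tends to bring the humics down too.

4. For stubborn cores, extract only 50 to 100 mg of peat with a kit that removes humics, such as PowerSoil Pro.

For community comparisons, use the same cleanup and PCR conditions across both soil types. For qPCR, choose a dilution at which a further tenfold step adds about 3.3 cycles.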